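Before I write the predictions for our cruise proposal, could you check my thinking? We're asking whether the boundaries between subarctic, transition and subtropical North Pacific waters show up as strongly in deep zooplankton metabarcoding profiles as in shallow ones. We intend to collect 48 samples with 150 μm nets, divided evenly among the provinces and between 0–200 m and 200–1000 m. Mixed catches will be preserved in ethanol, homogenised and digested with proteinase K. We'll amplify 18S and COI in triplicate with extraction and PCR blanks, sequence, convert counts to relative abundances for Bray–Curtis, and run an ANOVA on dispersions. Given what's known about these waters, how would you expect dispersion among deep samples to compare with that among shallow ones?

The natural expectation is lower dispersion among deep samples. Surface temperature and productivity differ sharply from subarctic to subtropical waters, whereas conditions converge at depth, intermediate water connects the provinces, and many mesopelagic species range widely.

Read weighting could distort this, since Bray–Curtis responds strongly to dominant taxa, and large or readily amplified animals take an outsized share of reads. To reverse the pattern, though, such animals would have to dominate deep catches erratically enough to outweigh the extensive species turnover at the surface. Both zones share your protocol, the two markers have different primer biases, and the surface dominants themselves change, from large Neocalanus in the north to diverse small copepods in the subtropics. Weighting by reads should mostly emphasise that real contrast.

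I would keep the prediction: pooled across provinces, deep samples should lie closer to their centroid than shallow ones, with boundaries still present but weaker. Expect the same direction from both markers, with generally larger distances for COI because it resolves finer differences.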